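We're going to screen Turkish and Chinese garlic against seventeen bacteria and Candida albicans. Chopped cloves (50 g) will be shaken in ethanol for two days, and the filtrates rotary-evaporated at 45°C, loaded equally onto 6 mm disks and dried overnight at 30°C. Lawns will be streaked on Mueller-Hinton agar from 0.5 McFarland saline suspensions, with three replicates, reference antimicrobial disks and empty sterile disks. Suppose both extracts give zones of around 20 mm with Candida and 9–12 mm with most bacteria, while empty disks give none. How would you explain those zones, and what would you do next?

The zones indicate that both garlics contain diffusible antimicrobial compounds, with marked activity against Candida and modest activity against most of the bacteria. The likely agents are allicin and its breakdown products, such as ajoenes and diallyl polysulfides, which react with microbial thiols.

Empty disks don't control for ethanol, but it would need to reach a few percent in the agar to inhibit growth. After rotary evaporation and overnight drying of a small paper disk, at most traces remain, so it cannot explain these zones.

Next, measure minimum inhibitory concentrations by broth microdilution for Candida and the susceptible bacteria, using RPMI for the yeast and Mueller-Hinton broth for the bacteria. Subculture the clear wells to distinguish killing from inhibition. Zone size depends on diffusion as well as potency, so these values will give a better comparison between organisms and with your reference drugs. Then profile the sulfur compounds by HPLC or LC-MS. The similar zones give no reason to favour either origin, and ranking them would require several independent batches of each.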